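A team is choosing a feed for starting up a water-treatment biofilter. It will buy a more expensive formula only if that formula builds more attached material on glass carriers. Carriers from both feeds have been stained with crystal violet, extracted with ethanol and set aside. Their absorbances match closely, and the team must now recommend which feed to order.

1. The usual approach would call this a tie and choose the cheaper feed, but what does it overlook? One feed's film may retain more dye in ethanol, hiding a real difference behind precise readings.

2. What should happen before ordering? Soak all the same carriers for one hour in 10% (v/v) acetic acid, matching the ethanol volume. Read at 570 nm against the acid, and report both fractions.

3. How could the recommendation change? Substantially more blank-corrected dye from the expensive feed's carriers would indicate more stainable material. Close agreement in both fractions, with no stain remaining, would favor the cheaper feed.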